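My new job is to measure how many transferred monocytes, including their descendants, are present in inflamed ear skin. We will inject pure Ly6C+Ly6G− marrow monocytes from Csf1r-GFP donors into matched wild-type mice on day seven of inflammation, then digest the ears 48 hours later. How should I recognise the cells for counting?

GFP is tempting, though I would be equating one marker with one lineage in a mixed tissue. That overcounts whenever unrelated cells express it too. In a reporter mouse's inflamed skin, Ly6G+ cells that probably aren't monocyte-derived can arrive late, glow green, express F4/80 and CD68, and look mononuclear. Naming that infiltrate requires Ly6G/Ly6C staining.

But to glow, those cells need the transgene. My recipients lack it, and the only cells bringing it in are purified monocytes. However many Ly6G+ cells the host recruits, none can make GFP.

I'll count live GFP+ singlets in the ordinary way, set the boundary on inflamed ears without transferred cells, and report donor monocyte-derived cells per ear.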